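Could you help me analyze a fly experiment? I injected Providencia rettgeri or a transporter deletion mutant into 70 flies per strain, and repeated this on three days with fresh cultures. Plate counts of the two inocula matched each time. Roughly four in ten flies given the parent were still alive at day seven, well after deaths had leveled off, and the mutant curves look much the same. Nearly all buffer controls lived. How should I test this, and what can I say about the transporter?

Compare the mutant with its concurrent parent by a log-rank test, stratified by injection day, using the data you already have.

Similar curves can mislead when the dose kills every fly, because a mildly impaired mutant may still overwhelm the host. That situation calls for lowering the dose until a few animals survive the parent. Your parent already leaves about four in ten alive, so the assay has room to show weaker killing, and a lower dose is unlikely to help.

1. Enter each fly's time of death, censoring survivors at day seven.
2. Plot Kaplan–Meier curves for each repeat and check that they agree.
3. Alongside the test, report time to death, final survival with confidence intervals, and the plated doses.

If the test finds no difference, write that no effect of the deletion was detected at this dose after injection. The interval around the survival difference will show how large an effect you could have missed. Any role in infection by feeding remains a separate question.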